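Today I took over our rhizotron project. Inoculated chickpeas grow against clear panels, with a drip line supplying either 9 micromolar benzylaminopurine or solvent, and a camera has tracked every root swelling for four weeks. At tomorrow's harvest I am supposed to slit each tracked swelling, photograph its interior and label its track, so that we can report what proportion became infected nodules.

These tracks begin whenever rhizobia or cytokinin make a root swell. In chickpea, either route can end in a pink centre with peripheral vasculature, so my photographs could label uninfected pseudonodules as successes.

I will keep each structure's track number, section it centrally whatever its colour, and apply 0.05% toluidine blue at pH 4.4. A track earns an infected label only when large central cells show dark purple contents. Since pink pseudonodules are sparsely documented, I need uninoculated hormone-treated roots to compare with our inoculated solvent roots.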